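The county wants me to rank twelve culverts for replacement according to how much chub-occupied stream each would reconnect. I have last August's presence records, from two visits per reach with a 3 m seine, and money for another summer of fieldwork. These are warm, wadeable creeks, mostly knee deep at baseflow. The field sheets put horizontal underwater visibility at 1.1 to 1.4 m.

My ranking depends on the blank reaches really being empty, and I can't assume that. Even at this visibility, snorkeling often detects open-water minnows two to three times as often as a small seine. Haze lowers seine detection too, while depth, up to about 0.4 m, helps only the snorkeler. I'll snorkel each reach at least twice in good daylight, moving upstream at about 2 m per minute. Few species have been tested, so I'll seine some reaches afterward as a check. Then I'll rank culverts on occupancy corrected for detection.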